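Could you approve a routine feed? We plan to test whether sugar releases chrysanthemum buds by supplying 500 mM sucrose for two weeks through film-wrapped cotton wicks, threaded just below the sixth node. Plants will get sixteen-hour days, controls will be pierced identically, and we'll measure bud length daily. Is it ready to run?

Wounding is the obvious objection, but your pierced controls cover that. I am more concerned that a strong solution must travel along fibers outside its reservoir. Liquid spread so thinly loses water readily, and its solute can turn solid before arriving.

Your cotton could hold back sucrose in this way, so that underfed buds appear indifferent to sugar. In rose, solutions of 300 mM and above crystallize even on protected wicks, probably through evaporation. For chrysanthemum that is a suspicion, which you can check by inspecting a few trial wicks over two weeks.

Keep 500 mM, but pilot direct immersion first. In rose this uses the cut rachis, the central stalk of the compound leaf. Your leaves are simple, so cut the petiole at the target node and plunge it immediately into a supported 1.5 mL tube of solution. Keep it submerged, and confirm uptake by weighing against an evaporation blank. Recut 0.5 cm after a week, or sooner if uptake stalls.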